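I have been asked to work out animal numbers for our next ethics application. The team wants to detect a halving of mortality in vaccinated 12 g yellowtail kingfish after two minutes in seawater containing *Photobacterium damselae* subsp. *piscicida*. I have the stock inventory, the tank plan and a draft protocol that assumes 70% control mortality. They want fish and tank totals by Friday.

Most people would put 70% into a power calculator and trust a stronger bath to deliver it. I can't, because intact kingfish die infrequently and inconsistently even at 10⁷ CFU/mL, which would leave us underpowered. I'll request approval for a 1–2 mm tail cut under anesthesia before immersion, giving the bacteria an entry site so that mortality tracks dose. Since the evidence is sparse, I'll budget for a pilot in cut and intact fish and finalize numbers from that. Uninjured tankmates rarely become infected, so I'll count tanks assuming that marked groups share them equally.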